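Seeing Staphylococcus aureus behave unchanged in serum dosed with targocil, a hasty reader might decide that the wall polymer it targets is irrelevant. But the polymer may never have been blocked. For reasons unknown, it can keep accumulating in serum at doses well beyond those that stop growth in broth.

A breeder can misread the other side of such a gap. Wheat chilled artificially and raised under glass may develop the fungal disease bunt despite resisting it on farms, probably because extended cold undermines its resistance. Both artificial tests display a weakness that can vanish in real conditions.

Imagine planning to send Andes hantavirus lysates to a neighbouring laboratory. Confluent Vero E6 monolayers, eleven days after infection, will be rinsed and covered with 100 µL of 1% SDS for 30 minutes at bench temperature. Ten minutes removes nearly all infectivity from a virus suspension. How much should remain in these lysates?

Once more, the evidence and its application belong to different environments. The suspension is the counterpart of broth and glasshouse, and the cell layer of serum and farm. Answering "none" would credit the detergent with too much and endanger the recipients.

Infectious virus does remain, despite the tripled exposure. The cases share a pattern only, and shielding by thick lysate is just one untested explanation. Surprisingly, the far less denaturing NP-40, at 0.5% for 30 minutes, leaves no detectable virus in such monolayers.

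That makes it the starting choice, pending local proof. Treat infected cells at the maximum planned load, filter out the detergent, and culture for at least 7–9 days alongside controls showing that survivors could grow. Ship only when immunostained plaque assays clear every treated replicate and biosafety staff agree.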